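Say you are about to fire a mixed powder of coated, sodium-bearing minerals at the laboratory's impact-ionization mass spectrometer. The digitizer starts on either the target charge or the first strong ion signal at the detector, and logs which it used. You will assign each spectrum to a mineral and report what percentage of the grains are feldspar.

A quick pooled percentage could reflect how recordings started as well as what the powder contains. In instruments with two triggers, a recognized grain type can be concentrated in one mode, so check your run.

1. Tabulate mineral against trigger mode, since totals conceal any imbalance. If the feldspar shares are similar, use the pooled value.
2. Test an imbalance against chance. If a fraction f of classified spectra are impact-triggered, all k feldspar spectra land there by coincidence with probability f^k. Use the binomial tail when only most do. One or two spectra cannot settle this.
3. If there is an association, calculate the share among the N impact-triggered spectra too, as p ± √[p(1−p)/N]. This shows how much the denominator matters.
4. Crop impact-triggered spectra just past the usual triggering ion and reassign them blind, because the restricted share is not automatically better. If minerals survive equally, prefer pooling. If mainly feldspar disappears, try restricting first, and look for feldspar peaks in unassigned ion-triggered spectra to confirm.
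5. Record both percentages, and act on conclusions they share.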